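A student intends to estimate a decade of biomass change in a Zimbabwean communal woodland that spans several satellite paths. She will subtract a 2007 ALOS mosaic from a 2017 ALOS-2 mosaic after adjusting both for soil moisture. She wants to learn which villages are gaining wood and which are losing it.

**1. What could mislead her?**

Path stripes and sensor offsets can mimic biomass change. In practice, moisture does not fully explain differences between sensors.

**2. What should she do instead?**

She should cross-calibrate at stable sites, then average several years per period, downweighting anomalous ones.

**3. Is that necessarily better?**

No, screening is workable but has no demonstrated advantage. She should confirm that seams fade, clearings persist and withheld stable sites change less than with plain averaging. She should retain her moisture adjustment if it reduces stripes and false change.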